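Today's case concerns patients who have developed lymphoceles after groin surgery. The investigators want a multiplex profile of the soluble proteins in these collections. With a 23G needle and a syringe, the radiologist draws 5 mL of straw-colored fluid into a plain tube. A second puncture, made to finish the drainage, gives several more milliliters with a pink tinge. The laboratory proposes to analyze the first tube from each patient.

Recall when a clear first sample can be the poorer choice. If you sample a solid lymph node without suction, the needle retains only microliters, and washing them out dilutes them about a hundredfold. Recovery then limits what you detect. There, on admittedly limited evidence, we favor the first flush of the second pass and check it against equally diluted blood.

Now look at what this radiologist collected. There are five milliliters of free fluid in a plain tube. Nothing had to be washed out of a needle, and the first draw provides far more than the assay needs. A second puncture has no recovery problem to solve, and its pink color suggests that it has added some blood.

So the laboratory is right, and we use the first tube. Spin it promptly to remove cells, divide the supernatant into aliquots, and freeze them at −80°C. Run them at a dilution suitable for the panel, with the usual assay controls, and handle every patient's sample alike.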